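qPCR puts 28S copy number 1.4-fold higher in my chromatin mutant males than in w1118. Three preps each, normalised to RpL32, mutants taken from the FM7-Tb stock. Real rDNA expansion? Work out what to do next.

I can't call this an expansion yet. My first suspect is an extra array from the balancer stock. The Tubby balancer FM7-A is an X;4 translocation, with its rDNA and X tip on an unmarked fourth chromosome. Even non-balancer males can carry one or two copies, which could explain the whole increase.

Ordinary stocks also commonly differ by more than 1.4-fold. The arrays normally sit on X and Y, and my mutant males have their own X plus the balancer stock's Y, so w1118 controls for neither.

The next candidates are assay bias, since 1.4-fold is only half a cycle, and altered rDNA underreplication in polyploid tissues, which a chromatin mutant could plausibly cause.

1. I'll check the existing DNA first, with dilution curves for both primer pairs, an 18S amplicon and a second autosomal reference. The 28S signal comes up very early, so I need enough dilution for a clean baseline. If the difference disappears, I can stop.
2. Meanwhile, I'll check whether the balancer is FM7-A. If so, I'll rebalance over FM7c, make a recessive fourth-chromosome marker homozygous and remeasure. Outcrossing alone could leave the extra array behind unnoticed.
3. I'll then cross carrier females and controls to males from one stock, so all sons share a Y. The best control is the mutation's parental X, if available. Losing the difference only now would implicate the Y.
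4. From those crosses I'll make five or six independent preps per genotype, each from about 20 age-matched heads, with bodies extracted separately. Heads are mostly diploid, so an excess confined to bodies suggests a replication or tissue composition effect.
5. If it persists in heads, the mutant X may simply have started with a larger array. I'll compare an independent allele with its own parent, or use RNAi against controls with the same X and Y. Failure to rescue wouldn't settle it, because an expanded array needn't shrink back.
6. If the effect follows loss of the gene, I'll track one starting array through five to ten generations in replicate mutant or knockdown lines and controls, measuring by droplet digital PCR or sequencing depth. Including R1 and R2 will show whether any gain is mostly interrupted copies.

I'll freeze those lines' founders as the baseline. A reproducible rise above that baseline, absent from controls, is what I'd call expansion.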